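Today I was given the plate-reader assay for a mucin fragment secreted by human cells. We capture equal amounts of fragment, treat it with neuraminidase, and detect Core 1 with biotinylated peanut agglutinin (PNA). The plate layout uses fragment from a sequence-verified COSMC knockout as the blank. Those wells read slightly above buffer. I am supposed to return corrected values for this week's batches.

My blank may contain the thing I am measuring. Cells without COSMC can apparently still fold some C1GALT1 using COSMC2, an inefficient homolog once dismissed as a pseudogene. Subtracting those wells could erase real Core 1 signal.

I will instead blank with equally loaded, neuraminidase-treated fragment from a C1GALT1 knockout of the same line, then report (sample − blank) / (wild type − blank) as relative PNA binding. The COSMC material becomes another sample. The sparse staining evidence does not say which proteins retain Core 1, so confirming it on ours would require mass spectrometry.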